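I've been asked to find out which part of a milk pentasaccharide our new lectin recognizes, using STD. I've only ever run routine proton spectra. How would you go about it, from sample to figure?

I'd record an STD build-up series and map the initial slopes onto the sugar. STD saturates the protein and shows which ligand protons pick up that saturation, with the closest generally responding most.

Assign the free sugar first, using COSY, TOCSY, HSQC and published shifts. Overlap will be your main difficulty, so rely on resolved anomeric, acetyl and any fucose methyl signals. Prepare 550 µL of 20 µM lectin binding sites and 1 mM sugar in D2O phosphate buffered saline, plus a sugar-only control. If the lectin needs calcium, use deuterated Tris.

Ask the facility for its interleaved STD sequence. Start at 298 K with irradiation at −0.5 ppm, a reference at 40 ppm, 2 s saturation and 256 scans. The control's difference spectrum should be blank. Then collect 0.5, 1, 1.5, 2, 3 and 5 s, allowing a night. If signals are weak, try 283 K and more protein. Changing temperature also moves water off hidden anomeric peaks.

Before integrating, overlay unfiltered reference spectra of the mixture and control, since exchange can broaden a contacting residue until its STD vanishes. If particular protons broaden severely only with lectin, skip percentages and mark both those and the protons with clear STD as probable contacts.

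Otherwise, divide each difference intensity by its reference, fit STD(t) = STDmax(1 − exp(−kt)), and calculate the slope as STDmax times k. Set the largest to 100%.

Show the reference and difference spectra beside the sugar colored by percentage or probable contact, marking overlapped protons as undetermined. Confirm the result by competition with a fragment, such as lactose or the terminal trisaccharide.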